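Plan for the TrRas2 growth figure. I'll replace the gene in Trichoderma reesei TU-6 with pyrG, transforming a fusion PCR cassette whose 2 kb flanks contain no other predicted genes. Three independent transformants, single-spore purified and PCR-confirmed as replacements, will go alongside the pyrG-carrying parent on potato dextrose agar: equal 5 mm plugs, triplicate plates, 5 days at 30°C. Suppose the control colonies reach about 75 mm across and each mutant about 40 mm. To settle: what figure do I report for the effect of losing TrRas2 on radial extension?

Both colony diameters include the 5 mm plug, which has to be subtracted first. The control advances (75 − 5)/2 = 35 mm and the mutants advance (40 − 5)/2 = 17.5 mm. Over five days, these correspond to 7.0 and 3.5 mm per day.

One concern is that an extra cassette insertion or an unrelated mutation causes the defect, since PCR confirmation of the replacement excludes neither. However, all three independent transformants would need separate accidents that slow growth by the same amount. Even at a generous rough estimate of one in ten per transformant, the chance of three is about one in a thousand, before requiring matching severity. The flanks contain no other predicted genes, making shared damage to a neighbour unlikely, and both mutants and control carry pyrG, so uridine auxotrophy does not separate them.

Another concern is whether the five-day endpoint distorts the comparison. A control that had reached the wall would understate the difference, but a 75 mm colony on a standard plate, roughly 85 to 90 mm inside, still has at least 5 mm of agar ahead of it. Its margin is also continually entering fresh medium. A longer lag in the mutants would need to last about 2.5 extra days to explain the gap, whereas plugs of growing mycelium usually resume within hours. Even an extra half day would only move the rate reduction from 50% to about 44%.

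The figure to report is an approximately 50% reduction in radial extension on losing TrRas2, from 35 to 17.5 mm, or an average of 7.0 to 3.5 mm per day, on potato dextrose agar over five days at 30°C. The 47% obtained from raw diameters describes colony size with the plug included.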